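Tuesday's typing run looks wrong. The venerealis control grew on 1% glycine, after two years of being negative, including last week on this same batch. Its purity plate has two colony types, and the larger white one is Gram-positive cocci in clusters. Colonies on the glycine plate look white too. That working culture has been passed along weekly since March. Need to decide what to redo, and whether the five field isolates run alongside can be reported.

My control is almost certainly contaminated, probably with staphylococci, which would explain the growth on glycine. The run is invalid, so I'll hold all five subspecies results, though independently confirmed species identifications can go out.

- I'll Gram stain the glycine growth to confirm, and check the field isolates' plates for white colonies.
- I'll discard the working culture and recover frozen stock.
- I'll repeat all five from pure cultures with fresh diluent, both controls and glycine-free plates. The same batch will do, provided an uninoculated plate incubated alongside stays clean.

If cocci turn up elsewhere, I'll check shared reagents. If a pure, fresh control grows on glycine, I'll check inoculum density, then replace the batch. From now on, I'll renew working cultures monthly, within five passages of the reference strain.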